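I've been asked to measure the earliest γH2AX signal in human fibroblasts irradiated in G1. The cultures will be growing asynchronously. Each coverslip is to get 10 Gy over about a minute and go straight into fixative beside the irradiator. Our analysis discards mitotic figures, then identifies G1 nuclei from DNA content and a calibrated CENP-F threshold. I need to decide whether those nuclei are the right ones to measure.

Phase at fixation can mislead when there is a recovery period. Given two hours, irradiated fibroblasts can divide and bring their damage into G1, and I would want a parallel culture with mitosis blocked. My coverslips are fixed immediately after a brief exposure, though, and mitotic figures are excluded. That leaves essentially no time for a damaged parent to produce daughters that I would score. The calibrated marker is enough, so I'll measure γH2AX in the G1 gate against sham controls, as planned.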